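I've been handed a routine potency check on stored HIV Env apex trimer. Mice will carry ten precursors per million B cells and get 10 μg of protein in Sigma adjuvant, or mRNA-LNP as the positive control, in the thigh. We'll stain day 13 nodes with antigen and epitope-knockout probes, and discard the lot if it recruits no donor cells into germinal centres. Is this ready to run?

Most people would ask about off-target binding, but the knockout probe takes care of that. What catches my eye is that the sample and its control are different kinds of material going through one protocol. A control can flourish under conditions in which the sample has no chance, because their best conditions differ. I remember this from work on the brain's grid cells, where picking time points at random brings out the activity pattern in simple simulations but obscures it in real recordings.

Thigh injection is my version of that sampling rule. The mRNA will respond and seem to validate the assay, while even perfect protein will give little or nothing. I'd blame storage and throw away a good lot.

So it isn't ready. At this precursor frequency, the trimer in Sigma adjuvant barely primes through muscle, yet the same dose works intraperitoneally. I'll dilute 10 μg in 100 μL of PBS, mix with 100 μL of adjuvant for at least 25 minutes, and inject it all intraperitoneally, treating a known good lot identically. I'll judge potency from day 13 spleens and epitope-specific serum IgG. Intramuscular protein can remain as an extra route control, but it won't decide whether we keep the lot.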